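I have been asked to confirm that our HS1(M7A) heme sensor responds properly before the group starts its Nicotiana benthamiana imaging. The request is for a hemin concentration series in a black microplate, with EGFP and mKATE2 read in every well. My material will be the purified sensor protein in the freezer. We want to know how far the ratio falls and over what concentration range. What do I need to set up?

Hemin with this sensor makes me pause, because bathing N. benthamiana discs in it without surfactant gives no detectable signal change. Labs differ on that, so with discs I would check our own tissue and use 5-aminolevulinic acid and gabaculine to move heme up and down.

My wells, however, will contain purified protein. There is no barrier to cross and no cell to remove the hemin, and I set the redox conditions myself. Hemin is the right titrant.

I will make a fresh stock, protect it from light and determine its concentration by absorbance. Every well gets the same amount of sensor, buffer and vehicle, with hemin running from zero to saturation. I will hold pH and redox conditions constant, using a reductant and excluding oxygen for a ferrous heme curve. Matching wells without protein will provide blanks, and I will watch mKATE2 for signs that the highest concentrations are absorbing light.

Once the readings settle, I will subtract the blanks, plot EGFP/mKATE2 against hemin and fit a binding curve that allows for ligand depletion. I am going ahead with the series as requested.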